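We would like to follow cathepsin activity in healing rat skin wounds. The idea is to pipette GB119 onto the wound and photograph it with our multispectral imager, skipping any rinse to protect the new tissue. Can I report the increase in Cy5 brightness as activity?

Check first, because that brightness includes leftover intact probe. GB119's spectrum shifts upon activation on mouse tumor, but this is a solitary, unquantified observation, and rat wounds may behave differently.

Record intact probe in a tube and freshly applied to unbroken skin, then activated probe on a wound at peak signal. Subtract autofluorescence, unmix both with tissue and stage spectra, and measure the activated component. Confirm suppression with a 100-fold excess of GB111-NH2.

If omitting the intact component changes little, use one baseline-subtracted spectrum with that control. Otherwise, keep both.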